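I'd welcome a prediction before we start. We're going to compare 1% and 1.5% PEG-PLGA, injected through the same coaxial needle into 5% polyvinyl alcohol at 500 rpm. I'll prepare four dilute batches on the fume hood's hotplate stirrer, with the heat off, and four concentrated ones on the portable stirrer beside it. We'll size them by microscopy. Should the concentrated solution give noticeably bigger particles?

Your two groups differ in apparatus as well as concentration, while the apparatus never changes within a group. In such designs, the uncertainty due to the choice of tool is missing from the statistics, and conclusions look firmer than they are. Transcriptome assembly, the piecing together of RNA sequences, has a comparable difficulty. One quality score prizes completeness and another correctness, so an apparently clear winner largely reflects which judge was appointed.

For you, the outcome may reflect which stirrer gets which solution. More polymer should enlarge particles, but your step is small, and the machines could either inflate the increase or overturn it. You might publish a slope that mostly describes your equipment, especially if it points the expected way.

Two stirrer models showing the same rpm can produce mean diameters about a third apart, probably because the setting doesn't capture the agitation delivered. That figure rests on little evidence and is no correction factor. Nor can you exclude the effect with reproducible batches or a calculation from size against speed. Run both concentrations on one stirrer, with a fixed vessel and bar. If time demands both machines, put both concentrations on each, and include stirrer and its interaction with concentration when analysing log mean diameter.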